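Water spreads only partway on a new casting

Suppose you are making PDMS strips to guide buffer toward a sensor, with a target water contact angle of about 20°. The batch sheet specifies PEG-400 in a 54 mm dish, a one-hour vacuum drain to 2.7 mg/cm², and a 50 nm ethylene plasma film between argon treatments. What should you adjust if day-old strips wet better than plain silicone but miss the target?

Increase the film thickness. A 50 nm ethylene coating provides only partial improvement in wetting, which fits this symptom.

Poor wetting can also begin with the liquid. When PEG-400 gets just a short drain and remains over about 50 μm deep, plasma leaves its skin incomplete and the silicone stays as water-repellent as ever. That fault does not apply to this batch. The sheet calls for a full hour of vacuum, and 2.7 mg/cm² corresponds to about 24 μm, within the working range.

Correct the coating as follows.

1. Prepare a new dish with the existing draining schedule.
2. Expose it to 50 W argon plasma for 10 minutes.
3. Grow about 200 nm of ethylene plasma polymer at 30 W and 16 sccm. Allow 1 minute at 0.2 mbar and a further 9 minutes at 0.1 mbar.
4. Return to argon for 15 minutes.
5. Confirm that the skin is matte and closed, then cast, peel, rinse and remeasure.

Amend the batch sheet to specify 200 nm.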